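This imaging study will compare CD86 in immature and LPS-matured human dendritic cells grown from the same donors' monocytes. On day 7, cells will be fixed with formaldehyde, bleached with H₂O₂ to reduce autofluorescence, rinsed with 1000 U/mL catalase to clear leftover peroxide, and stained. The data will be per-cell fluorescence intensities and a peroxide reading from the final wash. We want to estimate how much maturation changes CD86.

Catalase complicates interpretation when living monocytes differentiate in it. A week at this dose, ending in LPS maturation, decreases medium peroxide while increasing the intracellular oxidant signal, and internal oxidants help keep CD86 low. Explaining that phenotype requires measurements in both compartments and oxidant-suppression groups.

Here the enzyme first meets the cells after fixation, when they can no longer alter their metabolism or differentiation. It serves only as a cleanup reagent, and the wash reading shows whether it has done its job.

We will process both groups together, confirm that peroxide in the final wash is at blank level, and use an unbleached slide to check that bleaching preserves CD86 staining. Images will be acquired at identical settings. After segmenting cells and subtracting background, we will take the median intensity for each donor and condition and calculate each donor's matured-to-immature ratio.

We will report the geometric mean of those ratios, with its confidence interval, as the effect of maturation on CD86.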